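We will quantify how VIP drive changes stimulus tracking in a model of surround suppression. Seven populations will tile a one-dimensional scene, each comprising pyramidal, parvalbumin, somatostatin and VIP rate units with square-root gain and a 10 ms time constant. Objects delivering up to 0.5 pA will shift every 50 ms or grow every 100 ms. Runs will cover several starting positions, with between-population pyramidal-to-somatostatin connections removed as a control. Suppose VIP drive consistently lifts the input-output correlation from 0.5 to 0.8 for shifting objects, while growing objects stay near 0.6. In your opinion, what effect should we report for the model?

VIP units inhibit somatostatin units, weakening surround suppression so that newly stimulated populations can respond sooner. The 10 ms time constant is short enough to follow both stimulus schedules. Might rate units or the one-dimensional scene create the selectivity? Those simplifications would matter for a claim about real cortex, but here they define the model being described, and both stimuli share them. Varying the starting position also guards against an accident of placement.

Report that VIP drive selectively improves tracking of shifting objects in this model, raising the correlation from 0.5 to 0.8, while growing objects remain near 0.6. The connection-removal control will show whether that improvement depends on surround suppression.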